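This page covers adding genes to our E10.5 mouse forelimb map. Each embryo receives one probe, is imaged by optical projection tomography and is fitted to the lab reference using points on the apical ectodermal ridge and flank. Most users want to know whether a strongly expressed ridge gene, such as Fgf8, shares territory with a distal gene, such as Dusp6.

1. Detect strong ridge transcripts with peroxidase-linked antibody and fluorescent tyramide, because dense NBT/BCIP masks the autofluorescence that locates ridge landmarks. Skip glutaraldehyde, which raises background.
2. Distrust overlap beneath the ridge in older, dark specimens. A masked ridge does not map outward and leave a space. Its signal spreads into mesenchymal domains.
3. Map Fgf8 against mesenchymal Fgf10 to gauge the remaining error, because evidence for the improvement is sparse. Record similarly deep overlaps as unresolved.
4. Assign layers from sections, since warping confuses tissues in contact with either detection chemistry.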